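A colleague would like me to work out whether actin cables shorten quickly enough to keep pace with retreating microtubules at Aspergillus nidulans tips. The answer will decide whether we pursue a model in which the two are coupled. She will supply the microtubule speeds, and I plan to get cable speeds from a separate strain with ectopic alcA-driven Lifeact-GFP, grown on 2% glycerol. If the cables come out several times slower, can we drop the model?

My label could create that whole gap. On glycerol, this kind of construct can make enough Lifeact to stabilize cables and slow them roughly sixfold, so we might reject coupling over an artefact. I need cultures on 2% threonine plus 0.01% glucose, which gives less probe and faint but visible cables. It largely restores dynamics in one known strain, and I'll try neighbouring glucose levels for ours. If cables speed up as they dim, I'll judge the model using the dimmest trackable condition. If they don't, I'll measure with GFP-tropomyosin before deciding.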